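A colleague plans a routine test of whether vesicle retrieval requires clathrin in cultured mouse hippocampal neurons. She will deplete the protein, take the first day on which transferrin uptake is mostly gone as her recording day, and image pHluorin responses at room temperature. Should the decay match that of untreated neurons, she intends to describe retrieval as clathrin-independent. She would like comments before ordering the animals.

The stopping rule needs changing. Transferrin uptake in these neurons is largely lost once somatic clathrin is down by about 75%, a stage at which retrieval is still close to normal. Strong inhibition of retrieval appears at around 90% loss, so her chosen day could hide a real requirement. Because findings vary among laboratories, she should establish this relationship in her own cultures. I recommend approving the plan once it includes clathrin quantification, both assays at successive stages through roughly 90% loss, and a wild-type rescue of any retrieval defect.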